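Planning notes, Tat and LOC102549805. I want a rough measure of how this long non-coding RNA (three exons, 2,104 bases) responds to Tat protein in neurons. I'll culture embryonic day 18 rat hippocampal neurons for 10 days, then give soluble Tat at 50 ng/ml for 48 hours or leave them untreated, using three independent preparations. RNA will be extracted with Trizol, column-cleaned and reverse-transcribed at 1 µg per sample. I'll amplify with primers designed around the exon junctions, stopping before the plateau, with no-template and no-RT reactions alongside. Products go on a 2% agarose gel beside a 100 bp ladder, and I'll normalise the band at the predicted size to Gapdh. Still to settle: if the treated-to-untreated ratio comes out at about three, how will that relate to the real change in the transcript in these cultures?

Band intensity tracks starting template as long as amplification is still exponential. Gapdh is abundant and would saturate first, but stopping each reaction before its plateau covers that. Amplification efficiency and dye binding for a given product are shared by treated and untreated samples, so they largely cancel in the ratio. Junction primers, the size check and clean no-RT and no-template lanes guard against genomic DNA and contamination. Gel densitometry is too coarse to separate 2.5-fold from 3.5-fold, but that precision isn't needed. A ratio of about three, consistent across the three preparations, will therefore reflect a real rise of roughly threefold in the spliced transcript relative to Gapdh.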